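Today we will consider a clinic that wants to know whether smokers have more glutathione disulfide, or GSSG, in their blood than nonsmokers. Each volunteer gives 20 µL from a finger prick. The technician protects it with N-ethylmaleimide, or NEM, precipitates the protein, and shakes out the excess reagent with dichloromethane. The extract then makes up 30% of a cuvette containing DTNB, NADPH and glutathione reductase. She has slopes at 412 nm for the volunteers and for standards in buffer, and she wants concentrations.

You might divide one slope by the other, but ask yourselves what else went into that cuvette. She removed NEM because it inhibits the reductase. Unfortunately, her wash introduces another inhibitor, probably the dichloromethane that dissolves in the water. Expect the samples to run at half speed, and therefore to read half their true value.

Could she extract the standards as well? Yes, and she should, but that only makes everything equally slow. Could she use chloroform or ethyl acetate? Those are worse.

She needs a solvent that takes up NEM while staying out of the water, and 1-octanol does this. She shakes the supernatant with five volumes for two minutes, spins it, and throws away the top layer. Each round leaves a fifth of the NEM, so three rounds leave under one percent. The enzyme keeps roughly 95% of its rate, and nothing has to be evaporated.

Then she neutralizes, measures, subtracts the blank slope and calibrates against standards processed alike. Remember this whenever extract forms a large share of your reaction.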